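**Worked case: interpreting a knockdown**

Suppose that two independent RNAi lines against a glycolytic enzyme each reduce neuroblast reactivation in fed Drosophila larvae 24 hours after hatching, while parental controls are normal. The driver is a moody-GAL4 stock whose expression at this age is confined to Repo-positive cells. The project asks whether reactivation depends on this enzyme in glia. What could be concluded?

Here a single driver determines which cells lose a gene. Such tools often reach beyond their nominal targets, and a conclusion fails if the additional cells fall outside the category it names. In the day-old larval brain, moody-GAL4 labels most subperineurial glia and nearly half of neuropil glia. A specifically subperineurial claim would therefore require counting and separating those populations.

This project's category, however, is glia. Both populations belong to it, and Repo identifies the expressing cells as glial. Whether the defect begins at the surface, beside the neuropil or in both places, the answer holds. No subtype mapping is needed, and the result would support the ordinary conclusion that normal reactivation requires the enzyme in glia.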